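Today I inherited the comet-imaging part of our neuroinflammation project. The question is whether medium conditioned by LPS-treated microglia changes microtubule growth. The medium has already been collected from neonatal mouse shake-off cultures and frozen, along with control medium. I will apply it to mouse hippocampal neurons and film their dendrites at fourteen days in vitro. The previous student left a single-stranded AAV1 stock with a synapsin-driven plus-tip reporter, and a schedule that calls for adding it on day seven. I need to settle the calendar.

Is the week of waiting necessary? It would be wasted if I were labeling the neonatal microglia themselves in serum. Despite their reputation, they take up standard single-stranded AAV-DJ, and a CBh reporter at 5 × 10^4 genomes per cell gives weak, uniform, trackable signal by the second day without measurably raising inflammatory markers. That has not held equally well in every lab, so I would test it before relying on it.

Here, though, the microglia only supply medium. The cells receiving the vector are neurons, which AAV1 transduces well, and about a week is a normal expression period for a synapsin-driven cassette. They need that time to mature anyway.

I will therefore keep the inherited schedule, transducing on day seven and recording on day fourteen. A short dilution series will show whether the stored stock still gives separate comets without coating whole microtubules. I will also include cell-free medium containing the same LPS concentration, so that I do not mistake carryover for something the microglia secreted.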